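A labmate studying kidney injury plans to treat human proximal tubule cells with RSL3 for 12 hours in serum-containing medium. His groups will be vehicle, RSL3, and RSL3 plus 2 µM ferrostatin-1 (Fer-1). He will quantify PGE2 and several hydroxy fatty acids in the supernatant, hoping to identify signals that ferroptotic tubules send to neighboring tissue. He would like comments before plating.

The most useful addition is Fer-1 without RSL3. His design assumes that the inhibitor leaves healthy cells alone, yet in Pfa1 mouse fibroblasts, 1 µM for 72 hours reduces basal prostaglandin release. That may or may not carry over to tubule cells at his dose and time. If it does, PGE2 could return to vehicle levels while RSL3 still raises it by the same factor.

He should proceed as follows.

1. Treat healthy cells with 2 µM Fer-1 or vehicle for 12 hours and measure every analyte. Basal levels must be high enough to quantify a fall. Count cells to see whether any fall just tracks their number.

2. Incubate the same medium without cells and run the full panel on it. Medium carries oxylipins, many of which living cells deplete. A dying culture might look enriched merely because it consumes less. Exceeding both medium and live-cell supernatant shows net accumulation, although production and removal remain entangled.

3. If Fer-1 lowers a baseline, compare RSL3/vehicle with (RSL3 plus Fer-1)/(Fer-1 alone). Testing the interaction in a two-way model of log concentrations is a sensible starting point, though how well it performs on such data is still unsettled.

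4. Back up that comparison by blocking ferroptosis through FSP1 overexpression and measuring PGE2 with and without RSL3. The unchallenged cells matter because FSP1 also restrains lipid peroxidation and could lower resting output. If both interventions agree, he has support for dependence on lipid peroxidation, which need not mean dependence on death.

He should then treat each lipid separately. Where Fer-1 measurably lowers basal levels, he should read rescue against Fer-1 alone. Where medium holds more than live-cell supernatant, he should demand a rise above medium before saying it is released. For lipids with neither feature, his original comparison stands.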